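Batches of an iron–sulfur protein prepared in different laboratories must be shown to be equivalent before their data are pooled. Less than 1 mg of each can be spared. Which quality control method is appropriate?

I would use UV–visible circular dichroism, recording an absorption spectrum on the same sample. Visible CD is very sensitive to cluster type and protein environment, so it distinguishes batches whose broad absorption bands look alike, and you get the sample back.

Exchange every batch into the same anaerobic buffer, in the same oxidation state, and scan from 300 to 700 nm in a sealed 1 cm microcuvette. About 150 µL at 50 to 100 µM usually suffices, which is 0.15 to 0.3 mg of a 20 kDa protein. Allow more averaging for [4Fe–4S] clusters, whose CD is weaker.

Compare band positions, intensities per protein, and the ratio of cluster absorbance to that at 280 nm. The same shape at lower amplitude suggests lower occupancy, while a changed shape indicates a different cluster, environment or oxidation state. Ideally, use one instrument and set acceptance limits beforehand from replicate preparations.

Spend some of the remainder on iron analysis and an intact mass to check loading and truncation. Native mass spectrometry is a good alternative if you suspect mixed cluster forms, while EPR is better for detecting minor paramagnetic species such as oxidised [3Fe–4S].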